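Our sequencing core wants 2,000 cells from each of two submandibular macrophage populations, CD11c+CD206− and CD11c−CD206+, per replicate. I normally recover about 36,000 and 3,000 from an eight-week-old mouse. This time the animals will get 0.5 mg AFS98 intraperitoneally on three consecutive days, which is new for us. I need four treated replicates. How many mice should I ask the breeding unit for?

Run a small pilot on that exact schedule before fixing the order. Give a few mice AFS98 and a few isotype, and obtain absolute numbers per gland for each population. The treated-to-control ratio is its retention. Keep some tissue for F4/80 and CD206 staining, so that cells left behind by digestion aren't scored as depleted.

One overall depletion figure won't do, even though both populations depend on CSF1R to develop. Expect to lose most CD11c+ cells. Experience with CD206+ cells varies by lab, from relative sparing at 0.75–1.4 mg total intravenously to marked loss at 3 mg intraperitoneally. The cause hasn't been isolated, and your schedule matches neither.

Allowing a 50% margin, you need 3,000 cells per population. Divide that by baseline yield times retention, round up, and keep the higher answer. With a placeholder retention of 0.05 for both, CD206+ cells demand twenty mice per replicate, or eighty treated animals. Should their retention turn out to be 0.8, CD11c+ cells become the scarcer product and two mice per replicate suffice. Budget for eighty, and confirm after counting.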